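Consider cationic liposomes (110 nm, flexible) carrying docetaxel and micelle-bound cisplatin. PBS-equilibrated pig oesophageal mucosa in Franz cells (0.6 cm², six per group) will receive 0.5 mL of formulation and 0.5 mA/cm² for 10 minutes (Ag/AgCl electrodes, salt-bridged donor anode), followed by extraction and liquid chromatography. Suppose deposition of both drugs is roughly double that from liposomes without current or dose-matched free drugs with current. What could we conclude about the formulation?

One concern is that the current could rupture the liposomes, leaving the experiment to measure free drug. In a saline-like medium, 0.5 mA/cm² produces a field of roughly 0.03 V/cm, or less than a microvolt across a 110 nm vesicle. Electroporation needs a few hundred millivolts across the bilayer. Even a thousandfold stronger field in a poorly conducting donor or in the epithelium would fall far short. Heating is negligible at 0.3 mA, and the salt bridge separates the formulation from the electrode, while Ag/AgCl avoids large pH shifts. Moreover, wholesale release in the donor should make deposition resemble that of free drugs with current, whereas it is double.

A second concern is that cationic vesicles adhere to negatively charged mucosa, and extraction counts surface drug along with penetrated drug. The liposome group without current shares this adhesion and the same rinsing, so passive sticking cannot explain the doubling. Current could add some superficial accumulation, which limits claims about depth, but that would still be increased local deposition. Movement towards the tissue is also what is expected of positive vesicles under an anode, whereas both free drugs are essentially uncharged and rely mainly on electro-osmosis.

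The reasonable conclusion is that the formulation works as an iontophoretic carrier in this model. Ten minutes of current roughly doubles its deposition of both docetaxel and cisplatin, and under the same current it deposits roughly twice as much as the free drugs. Both carrier and current therefore contribute. The result applies to total drug retained by excised pig oesophageal mucosa, and it does not establish that vesicles penetrate intact or how deep the drugs travel.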